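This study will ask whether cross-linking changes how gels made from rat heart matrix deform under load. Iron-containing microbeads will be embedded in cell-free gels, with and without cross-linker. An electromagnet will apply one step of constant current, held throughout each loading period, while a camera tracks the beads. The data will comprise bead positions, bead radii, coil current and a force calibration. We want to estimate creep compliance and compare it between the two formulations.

Creep data arise when a constant force pulls a bead through a material that deforms gradually. The bead moves quickly at first and then more slowly, and its displacement over time describes the material's response to that load.

A sustained field is a problem in a different use of magnetic particles, in which loose particles must excite a heart over and over. In rats paced at 5 Hz, a holding current one-quarter of the pulse size, or gaps of just 40 ms, nearly abolishes capture despite enough particles remaining. There, the field should be off for most of every cycle. Our gels contain no cells and have nothing to excite. The measurement requires an unbroken load, and interruptions would mix recovery into the creep curve.

The analysis will proceed as follows.

1. We will check each current trace for a stable plateau and define time zero at the start of the step. Frames recorded while the current is rising will be left out of any fit.
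2. We will subtract stage drift using a fixed reference marker, then calculate each bead's displacement, x(t), along the direction of the pull.
3. We will obtain the force, F, from the calibration at that bead's position, confirming that it changes little over the distance travelled.
4. For isolated beads far from the gel's surfaces, we will calculate compliance as J(t) = 6πa·x(t)/F, where a is the bead radius. This assumes a nearly incompressible gel that grips the bead and has a mesh much finer than it.
5. We will check that compliance does not depend on force, as the formula requires a linear response.
6. We will average beads within each gel and compare formulations with gels as the independent replicates, reporting confidence intervals.

We will therefore hold the current constant for the entire loading period, as planned.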